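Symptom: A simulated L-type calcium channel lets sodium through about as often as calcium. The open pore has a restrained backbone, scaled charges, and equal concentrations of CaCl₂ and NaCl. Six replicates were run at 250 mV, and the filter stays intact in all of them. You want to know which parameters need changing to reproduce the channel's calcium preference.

Lower the voltage before changing any parameters. A pore that favors Ca²⁺ by tens to one near 100 mV can show almost no preference at 200 mV, possibly because the field weakens calcium's block of sodium. Calculate the effective voltage as V = fELz, the product of the charge-scaling factor, input field and box height. Rerun the mixture at about 100 mV or less, collecting crossings through longer runs and more replicates. Compare ratios only at matched effective voltage. The threshold may vary between models, so report your two series separately.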